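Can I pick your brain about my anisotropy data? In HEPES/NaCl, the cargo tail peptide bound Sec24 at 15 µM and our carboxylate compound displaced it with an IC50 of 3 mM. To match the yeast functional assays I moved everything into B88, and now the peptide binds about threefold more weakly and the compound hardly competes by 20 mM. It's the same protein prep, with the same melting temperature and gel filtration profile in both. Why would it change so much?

My best bet is the acetate. Standard B88 contains about 160 mM, and acetate can bind the clustered arginines of the Sec24 B site, which recognize carboxylates. If your peptide and compound bind there, that could weaken both without changing the melting temperature or gel filtration profile. Acetate's affinity is uncertain, so test it directly.

Simple competition predicts a similar shift for both ligands, though, giving an IC50 near 10 mM, so something else may contribute. Check your assay window first, since weaker binding leaves less signal to displace, and adding protein to compensate raises the IC50. After that, I'd suspect magnesium associating with the carboxylates, or the drop to pH 6.8.

One plate should separate these. Measure peptide Kd and compound IC50 in your original buffer, B88, B88 made with chloride salts, and the original buffer with acetate replacing chloride at equal ionic strength. Keep protein near the Kd for each competition, include free peptide controls because sorbitol raises viscosity, and neutralize the compound stock. If the loss follows acetate, you have your answer. Otherwise, change magnesium and pH individually.

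If it is acetate, keep the binding assays in chloride and try the functional assays in chloride B88, first confirming that your yeast membranes still bud. Use chloride for the final membrane wash, protein stocks and salt controls too. If budding suffers, use 50 mM potassium acetate and balance the osmolarity with sorbitol, though some competition may remain. Avoid glutamate, which is another carboxylate. A negative result in standard B88 could simply mean that the compound never occupied the site.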